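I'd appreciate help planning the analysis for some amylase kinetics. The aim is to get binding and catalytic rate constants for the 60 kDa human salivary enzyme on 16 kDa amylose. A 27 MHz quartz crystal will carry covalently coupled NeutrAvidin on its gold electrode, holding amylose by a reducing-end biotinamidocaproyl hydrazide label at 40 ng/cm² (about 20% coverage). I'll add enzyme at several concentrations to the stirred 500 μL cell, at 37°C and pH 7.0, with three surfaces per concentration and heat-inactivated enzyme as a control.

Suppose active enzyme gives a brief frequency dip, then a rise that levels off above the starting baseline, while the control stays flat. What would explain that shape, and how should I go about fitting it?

The natural reading is binding followed by hydrolysis. Enzyme adds mass and lowers the frequency, then fragments leave, so the crystal ends lighter than it began. The flat control argues against drift or nonspecific adsorption.

Tethering could distort the kinetics if it kept enzyme from the chains. However, each chain has roughly 100 glucose units, is held at one end through a spacer, and offers many sites to a cleft spanning only about six. At 20% coverage there is room to approach, so serious hindrance is unlikely.

The reading holds, and you can fit E + S ⇌ ES → E + P. Use d[ES]/dt = kon[E][S] − (koff + kcat)[ES] and d[P]/dt = kcat[ES], with [S] = [S]₀ − [ES] − [P] and excess enzyme treated as constant. Model frequency as −a[ES] + b[P], constraining b with the final plateau and stating the mass assumed lost per cleavage. Fit all concentrations globally, sharing kon, koff and kcat while allowing each surface its own loading, then calculate Kd as koff/kon.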